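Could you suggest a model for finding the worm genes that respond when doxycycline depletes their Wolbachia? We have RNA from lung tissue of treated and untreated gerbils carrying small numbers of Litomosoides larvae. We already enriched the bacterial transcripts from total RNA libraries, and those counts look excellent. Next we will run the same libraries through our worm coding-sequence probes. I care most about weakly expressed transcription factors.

A negative binomial model will work, provided those genes get counts. Make poly(A)-selected libraries before capturing the worm. Even where bacterial reads are 90% coding, total RNA may leave just 20-30% of worm-mapped reads countable, amid abundant multimapping rRNA. Selection raises that to roughly half. Sparse worms fare worst, so if treatment lowers burden, dropout could resemble repression.

Evidence is limited and varies between labs. Try both preparations on your sparsest sample, retaining multimappers to measure rRNA, then set depth to desired counts / (worm-mapped fraction × coding fraction), allowing for duplicates.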